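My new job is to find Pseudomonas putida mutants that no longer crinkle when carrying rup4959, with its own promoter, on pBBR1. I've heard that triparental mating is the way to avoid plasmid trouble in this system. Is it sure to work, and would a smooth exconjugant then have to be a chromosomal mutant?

Does mating deliver the plasmid? Yes, given a mobilizable vector and counterselection against E. coli. Does the intact plasmid make the wild type crinkly? Yes. The reports also favour mating: some of these constructs appear rearranged after electroporation, whereas smooth mutants obtained by conjugation carry them intact.

That falls short of a guarantee for each colony. It hasn't been shown that the pulse causes the changes, and it might just favour defective copies that arise anyway. What I do know is that one disabling codon change in rup4959 is enough to lose crinkling, and a digest could miss that.

I'll therefore sequence the plasmid in every smooth candidate. After growth without antibiotic, I'll pick sensitive colonies, confirm by extraction that they are cured, and mate in fresh plasmid. Most mutants repeat their phenotype, but a few give two kinds of clone even this way, so I'll read at least 50 streaks on selective LB after 48 hours at 30°C. I'm going with mating, and I'll complement the mutants whose smoothness survives these checks.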